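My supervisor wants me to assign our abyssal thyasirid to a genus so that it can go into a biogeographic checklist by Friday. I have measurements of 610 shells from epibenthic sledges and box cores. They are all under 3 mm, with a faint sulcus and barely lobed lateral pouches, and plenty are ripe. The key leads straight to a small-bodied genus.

That key assumes I have full-grown shells. Mine could be young members of a larger, more angular species, since breeding need not end growth and both gears could consistently miss deep or scarce individuals. I will first search regional trawl lots that brought up abundant mud, link any big thyasirids to ours by prodissoconch or DNA, and key out the largest matches. Such mix-ups are thinly documented, so the same size ceiling there would reassure me. Without those lots, I will enter the genus as provisional, with full-grown size and form unconfirmed.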